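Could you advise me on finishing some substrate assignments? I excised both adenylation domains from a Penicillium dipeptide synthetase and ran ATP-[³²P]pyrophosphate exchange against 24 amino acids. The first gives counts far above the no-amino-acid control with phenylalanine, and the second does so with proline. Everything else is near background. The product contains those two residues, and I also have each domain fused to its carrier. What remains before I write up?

Assign phenylalanine and proline provisionally from the data you have, and move on to carrier loading.

Exchange can mislead when a domain is silent. Label reaches ATP only through reverse adenylation, so an enzyme that effectively runs only forwards looks dead and needs rescreening by hydroxylamine trapping. Both of your domains label ATP and show a clear preference, so that extra screen is unnecessary.

1. Subtract background and report each domain separately as 100 × net signal / highest net signal. These endpoints are rankings. Initial rates would separate close candidates, but you have none.
2. Make sure the carriers in your fusions are phosphopantetheinylated. Incubate each with its amino acid, ATP and magnesium, and compare its intact mass with that of unloaded protein.
3. Look for a gain of the amino acid mass minus 18.01 Da, about 147 Da for phenylalanine and 97 Da for proline. If multiples appear, repeat with about two equivalents of amino acid and ATP per protein.

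If those shifts appear, screening, loading and product composition agree, and you can write up.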